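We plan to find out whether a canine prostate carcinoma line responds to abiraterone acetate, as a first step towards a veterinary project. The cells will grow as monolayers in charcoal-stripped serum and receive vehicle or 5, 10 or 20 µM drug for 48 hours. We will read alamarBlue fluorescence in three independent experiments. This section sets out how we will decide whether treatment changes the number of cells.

Most people would first subtract a drug-only blank and report fluorescence as a percentage of vehicle. That fails in androgen-deprived human LNCaP and C42B monolayers, where abiraterone acetate raises the signal dose-dependently while DNA and ATP stay flat or slip slightly. The blank stays clean throughout. Whether dog cells do the same is unknown, so we will test it.

After reading alamarBlue, we will lyse the same vehicle and 20 µM wells and measure DNA with PicoGreen. We will express each background-subtracted readout relative to vehicle, then divide relative fluorescence by relative DNA. A ratio above one means extra signal per unit of DNA. Direct counts from parallel wells will serve as confirmation.

Why would the drug raise the signal? Nobody knows for certain. It does not reduce the dye by itself, and greater dye reduction by cytoplasmic reductases is only a possibility. The check works without knowing the cause.

If the readouts track together, we will keep alamarBlue. If the ratio repeatedly rises with drug, we will analyse every dose by DNA.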